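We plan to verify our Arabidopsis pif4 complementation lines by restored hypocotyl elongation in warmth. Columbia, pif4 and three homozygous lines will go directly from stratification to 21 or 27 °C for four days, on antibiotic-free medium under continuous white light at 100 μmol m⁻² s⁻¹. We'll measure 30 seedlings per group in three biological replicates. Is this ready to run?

A rescue test needs a gap between normal and defective, and yours is measured on a trait under two environmental controls. If one holds the trait down, even an intact pathway shows little response to the other.

Your light will hold wild type's warm response to around 20%. A fully rescued line could therefore look much like pif4, and you might reject a working construct.

Revise it so that brightness, schedule and day length suit each other. Warming from germination works at about 10, and can work in bright short days. For continuous light at 100, grow all plates at 21 °C for four days, then move half to 27 °C for four more. Wild type should at least triple in length while pif4 barely responds. Removing the PIF4 inhibitor CRY1 is no dependable boost, since on this schedule it seems, inexplicably, to lower the percent response. Score rescue as each line's percent increase divided by wild type's, and report lengths too.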